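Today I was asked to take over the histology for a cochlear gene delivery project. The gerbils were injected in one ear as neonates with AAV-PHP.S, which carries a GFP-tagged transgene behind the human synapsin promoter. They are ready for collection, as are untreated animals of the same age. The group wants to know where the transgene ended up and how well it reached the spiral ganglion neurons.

My first instinct is to count only neurons, but the promoter does not justify that. Under these conditions I should expect most inner hair cells (IHCs) to be labelled as well, possibly because the local dose is high.

The decisive choice is how I cut. Thin sections along the modiolus cross the IHC row and show just a few cells per turn, so I could overlook widespread expression. I need stretches of that row together with the neurons supplying it.

1. I will fix both ears in 3.7% formaldehyde for one hour, then give them seven days in 0.12 M EDTA.
2. I will section at 220 µm, perpendicular to the modiolus, with the vibratome at 0.02 mm/s and 0.6 mm amplitude, saving one section per turn containing both populations.
3. Blocking takes two hours in 16% goat serum with 0.6% Triton.
4. Primaries stay on for 72 hours at 4°C: chicken anti-GFP at 1:500, guinea pig anti-parvalbumin at 1:200 for neurons, and rabbit anti-calretinin at 1:500 for IHCs. Some neurons also contain calretinin.
5. After 48 hours in secondaries, I will clear and mount in FOCM.
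6. I will collect 30 µm confocal stacks at 40×, stepping 1 µm for neurons and 3 µm for IHCs.
7. I will count total and positive neurons per ganglion volume and IHCs per 100 µm. Positive IHCs must exceed mean non-neural background by two standard deviations.

Cell loss can flatter percentages, so each population gets three density ratios: survival (total/control), transduction among survivors (positive/total) and yield (positive/control). Untreated animals are my controls, because vector can reach the opposite ear.

If the transgene is an opsin and IHCs express it, I will request optical recordings with and without kanamycin ablation. My expectations rest on limited gerbil evidence at one titre, and any claim about glia or outer hair cells needs extra markers.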